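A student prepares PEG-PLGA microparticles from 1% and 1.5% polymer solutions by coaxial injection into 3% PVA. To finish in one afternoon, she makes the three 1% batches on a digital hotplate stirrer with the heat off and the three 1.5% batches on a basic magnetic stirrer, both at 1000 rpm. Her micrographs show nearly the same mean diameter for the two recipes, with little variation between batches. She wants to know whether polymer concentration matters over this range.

**1. The usual analysis is a t-test on the batch means. Why does it fail here?**

It compares two combinations of recipe and stirrer, so it cannot isolate concentration. Switching models without changing the set speed can shift mean diameter by roughly a third. Such a shift could cancel a real concentration effect. For now, she can only give the sizes and say that both factors varied.

**2. Her replicates are tight, and the rule that diameter scales roughly as 1/rpm suggests that only an unlikely speed error could matter. Can she dismiss the stirrers?**

No. A bias common to every batch on an instrument adds no scatter, so replicates cannot reveal it. Her calculation assumes that speed captures everything about droplet breakup, whereas the motor, magnetic coupling and plate design may each influence agitation. Little evidence exists on which models differ or why, so she must measure the direction and amount with her own solutions at 1000 rpm.

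**3. What should she do next?**

The essential repair is to repeat at least one recipe on the other stirrer, with the vessel, bar and needle unchanged. That puts both concentrations on a single instrument, which she should ideally use from then on. She should also designate a reference recipe, characterize it with three independent batches and at least 200 particles, and rerun it whenever hardware changes.

If she needs both stirrers, she should complete all four combinations and fit log(mean diameter) = concentration + stirrer + interaction, counting each batch once. She should then check whether concentration changes size within each stirrer, reporting the effects separately if they differ.

To reach a particular size afterward, she should hold the hardware constant and adjust speed and polymer concentration first. She should also compare several PVA levels while inspecting shape, because scarce surfactant can produce rough, oversized particles.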